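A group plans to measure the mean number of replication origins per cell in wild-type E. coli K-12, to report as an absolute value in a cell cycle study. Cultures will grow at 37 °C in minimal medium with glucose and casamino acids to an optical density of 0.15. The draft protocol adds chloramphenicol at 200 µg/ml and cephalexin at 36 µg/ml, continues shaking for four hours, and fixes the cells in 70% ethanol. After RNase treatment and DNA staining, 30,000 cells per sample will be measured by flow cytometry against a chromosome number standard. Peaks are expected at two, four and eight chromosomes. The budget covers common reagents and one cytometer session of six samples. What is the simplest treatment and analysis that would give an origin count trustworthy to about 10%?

Run-out counts origins only if initiation and division stop promptly and existing forks finish, so the question is whether your treatment achieves all three.

Four hours should be ample for fork completion in wild-type cells, and failure would show as smeared peaks. Cephalexin can lyse growing cells, but arresting protein synthesis largely removes that concern. RNA accumulating under chloramphenicol is dealt with by your RNase step, and 30,000 cells make counting error negligible.

The timing of the initiation block is harder to dismiss. Chloramphenicol stops new DnaA synthesis, but leaves existing DnaA and the transcription that helps activate oriC. It also lowers ppGpp, favoring stable RNA transcription. Cells close to initiation might therefore still fire, moving from four chromosomes to eight, though some labs see this effect and others do not. Your peaks would look clean and match the standard while overstating the count.

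A short delay would matter. Assuming a 35-minute doubling time, five extra minutes of initiation inflates the mean by a factor of 2^(5/35) = 1.10, your whole allowance. Rifampicin blocks the transcriptional step too, although its slow entry calls for a high dose.

I would use rifampicin at 300 µg/ml, added together with cephalexin, and keep the remaining steps. Calculate the mean as the sum of each peak's chromosome number multiplied by its fraction of cells. As the one precaution, split three independent cultures between this treatment and your draft, filling the six slots. Report the rifampicin mean and its uncertainty, with the paired difference showing how much the count depends on the drug.

I expect chloramphenicol to read the same or higher. I am fairly confident that rifampicin is the better choice, but only moderately sure of 10% absolute accuracy, since agreement would not exclude a delay shared by both drugs.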